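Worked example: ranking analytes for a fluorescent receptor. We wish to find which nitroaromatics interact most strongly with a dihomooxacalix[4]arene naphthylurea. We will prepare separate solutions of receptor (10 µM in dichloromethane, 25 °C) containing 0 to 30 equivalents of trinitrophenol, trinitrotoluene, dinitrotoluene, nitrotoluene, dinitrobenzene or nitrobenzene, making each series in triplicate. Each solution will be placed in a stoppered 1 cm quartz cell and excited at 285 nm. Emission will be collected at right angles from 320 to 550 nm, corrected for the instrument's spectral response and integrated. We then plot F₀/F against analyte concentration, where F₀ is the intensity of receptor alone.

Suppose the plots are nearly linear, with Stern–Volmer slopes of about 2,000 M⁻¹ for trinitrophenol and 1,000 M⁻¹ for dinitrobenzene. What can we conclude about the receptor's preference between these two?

At 30 equivalents, the analyte concentration is 300 µM, so the slopes correspond to F₀/F values of 1.6 and 1.3. However, both analytes absorb at 285 nm, reducing the light that reaches the receptor. Could this inner filter effect be large enough to matter?

For emission viewed at the centre of a 1 cm cell, absorption alone gives F₀/F ≈ 10^[(Aex + Aem)/2], where Aex and Aem are the added absorbances at the excitation and emission wavelengths. Summed absorbances of just 0.41 and 0.23 would reproduce our results, with nearly linear plots. These require molar absorptivities of roughly 1,400 and 800 M⁻¹ cm⁻¹, which are ordinary for nitroaromatics. Trinitrophenol also absorbs within the emission band. Neither spectral response correction nor replication removes these losses.

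We must therefore measure each solution's absorbance, correct the spectra and see whether any quenching remains, then assess binding independently, for example by NMR titration. As they stand, the slopes establish no preference, because light absorption could account for both without any binding.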